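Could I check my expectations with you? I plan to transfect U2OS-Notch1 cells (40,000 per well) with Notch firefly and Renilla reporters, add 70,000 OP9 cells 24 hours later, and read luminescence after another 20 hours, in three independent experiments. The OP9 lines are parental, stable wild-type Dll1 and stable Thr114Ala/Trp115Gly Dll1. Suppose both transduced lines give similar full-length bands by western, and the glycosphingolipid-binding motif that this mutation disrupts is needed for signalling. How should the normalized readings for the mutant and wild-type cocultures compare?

The mutant coculture should give a clearly lower firefly/Renilla ratio than the wild-type coculture, and if the motif is essential, it should sit at or near the parental OP9 level.

Thinking through the three conditions, wild-type Dll1 will engage Notch1 on the U2OS cells, trigger its cleavage and release the intracellular domain that drives firefly expression. Twenty hours is ample for that signal to build up. Renilla comes only from the transfected U2OS cells, so it corrects for their number and transfection efficiency. Parental OP9 cells set the floor, which includes basal reporter activity and any stimulation from their own Notch ligands. A mutant that cannot signal adds little to that floor.

I did wonder whether the mutant line might simply supply less ligand, since separately made stable lines can differ and Renilla wouldn't correct for that. But to bring a working ligand down to near background, it would have to be expressed at a much lower level. Your full-length bands are similar and you're adding 70,000 cells of each line, so the total dose is comparable and that explanation falls away.

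I'd express each ratio as fold induction over the parental coculture in the same experiment, then compare across the three repeats. Expect wild type to be well above one, plausibly severalfold, and the mutant to be close to one, or a little higher if the mutation leaves some residual function.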